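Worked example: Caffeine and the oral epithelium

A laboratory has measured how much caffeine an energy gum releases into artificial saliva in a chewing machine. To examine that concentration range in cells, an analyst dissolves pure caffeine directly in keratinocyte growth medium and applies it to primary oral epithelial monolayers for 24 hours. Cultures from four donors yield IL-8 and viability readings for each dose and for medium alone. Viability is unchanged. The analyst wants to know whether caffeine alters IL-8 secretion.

The proper control depends on what reaches the cells. When artificial saliva is carried into an epithelial monolayer, even a protein-free formula can raise IL-8 tenfold or more without reducing viability. The recipe, percentage and model must then be selected from measured responses to blank saliva.

In this example, saliva served only to establish a concentration range. The cultures received caffeine dissolved in their own medium, so medium alone is the true vehicle control and the standard comparison applies.

The analyst converts in-range ELISA readings to concentrations, corrects for dilution and averages technical replicates. For each donor, the response is IL-8 with caffeine divided by IL-8 with medium. Log concentrations are then analysed with donor as a block, using Dunnett's procedure to compare each dose with the control. The report gives absolute concentrations, geometric mean ratios with confidence intervals, and viability.

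A consistent change can be attributed to caffeine under these conditions. The conclusion does not extend to the gum's other ingredients, which the cells never encountered.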